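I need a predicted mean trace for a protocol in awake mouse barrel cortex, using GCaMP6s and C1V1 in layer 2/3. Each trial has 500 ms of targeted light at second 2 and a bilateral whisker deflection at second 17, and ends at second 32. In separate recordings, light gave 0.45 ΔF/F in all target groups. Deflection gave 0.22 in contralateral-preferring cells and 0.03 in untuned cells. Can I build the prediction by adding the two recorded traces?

The usual approach is to add the separate responses, and its flaw appears when light coincides with whisker input. Touch then recruits inhibition that leaves untuned and ipsilateral-preferring targets roughly 0.1 ΔF/F below the sum, while well-driven contralateral cells still reach it.

Your light arrives 15 seconds before the deflection. Inhibition recruited by that deflection cannot affect a response that is already over, and it will have faded long before the next trial's light. Ordinary addition is therefore right for both groups.

Subtract the baseline from each group's mean light trace and mean whisker trace. Shift the light trace so that stimulus onset falls at second 2, shift the whisker trace to second 17, and add them point by point.

Both groups should show a first response of about 0.45 ΔF/F. The second should be about 0.22 in contralateral-preferring cells and 0.03 in untuned cells, with no deduction for either. As a routine check, confirm that fluorescence returns to baseline before each stimulus.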